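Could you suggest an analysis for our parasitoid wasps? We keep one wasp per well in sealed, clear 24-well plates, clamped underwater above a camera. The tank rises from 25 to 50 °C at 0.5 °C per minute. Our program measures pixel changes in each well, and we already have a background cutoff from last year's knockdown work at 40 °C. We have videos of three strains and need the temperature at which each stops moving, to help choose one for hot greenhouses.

Most people would first subtract last year's cutoff and read the temperature at the final nonzero signal. That risks overstating tolerance, even if the program called knockdown much too soon at 40 °C. A warming tank probably produces artifacts that the old calibration missed, and these can outweigh overlooked twitches. At your rate, one bubble four minutes after coma adds 2 °C.

1. Film a plate of dead wasps from 25 to 50 °C. See whether noise climbs, and take a new cutoff from its largest 15-second activity total.
2. Bin the live recordings likewise, subtract the cutoff, and replace negatives with zero.
3. Plot activity against measured temperature, and watch any endpoint that trails far behind the collapse.
4. Score some wasps of every strain by eye. Calculate automated minus manual temperatures, and test whether the difference departs from zero or varies among strains.

Give step 4 priority, because the upward bias has little testing across instruments and your static work cannot establish its direction here. Until then, use the values only as a provisional ranking.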